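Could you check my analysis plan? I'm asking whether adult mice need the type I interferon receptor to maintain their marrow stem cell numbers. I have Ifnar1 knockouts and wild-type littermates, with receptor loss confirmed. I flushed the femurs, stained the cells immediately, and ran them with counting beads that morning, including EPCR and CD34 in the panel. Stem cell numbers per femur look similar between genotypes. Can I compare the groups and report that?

Yes, go ahead. An interferon-linked requirement can be hidden when stem cells are grown in albumin-containing medium, where differentiation and inflammatory cytokines increase. That situation calls for a repeat in polyvinyl alcohol medium. Your cells went straight from bone to cytometer, so no culture medium could have shaped their numbers.

Compare log counts per femur between genotypes, treating each mouse as one replicate and accounting for sex and litter. Report the fold difference with its confidence interval, and limit your conclusion to phenotypic stem cell numbers at steady state.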